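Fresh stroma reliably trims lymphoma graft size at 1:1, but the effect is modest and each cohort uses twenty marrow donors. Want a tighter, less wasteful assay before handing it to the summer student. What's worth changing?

Try less stroma first. Fresh marrow stroma can suppress tumors more strongly at one cell per ten tumor cells than at 1:1, so you might get a larger effect from about two donors instead of twenty. This varies between labs and may not hold for lymphoma, so check it before switching.

1. Titrate the stroma. Keep the lymphoma dose fixed and compare 0, 0.1 and 1 stromal cells per tumor cell from one prep, then confirm the best ratio with a second prep. If you still need 1:1, pilot the current dose against a half and a quarter of both cell types, with three or four mice each. If take and suppression hold, donor use falls in proportion.

2. Pair the grafts. If your protocol allows, put lymphoma alone on one flank and the mixture on the other, randomizing sides. Include a few mice with control grafts on both sides initially, since a systemic effect would shrink the paired difference.

3. Recover more per donor, if supply is still limiting. Flushing leaves much of the stroma behind, so crush the femurs, tibias and pelvis and digest with collagenase, around 2 mg/mL for 30 to 45 minutes at 37°C. Check this prep against the old one, as it changes the population.

4. Standardize the injection. Use one low-passage lymphoma bank in log phase, a fixed volume and one lot of Matrigel, if you use it. Keep cells cold, resuspend before each injection and alternate groups. Dose by viable CD45-negative, Ter119-negative cells and record purity every time.

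5. Use the whole growth curve. Measure blind three times a week and fit log volume in a mixed model that accounts for mouse and prep. Your existing cohorts will give the variance for setting group sizes.

Culture expansion could also save donors, but it may lose the activity, so compare passage 1 or 2 cells directly with fresh ones, titrating them afresh, before switching. For the student, I'd also try a three to four day co-culture, counting lymphoma cells by flow with counting beads. It needs very little stroma, but only stands in for grafts if it reproduces the suppression, and stroma often supports lymphoma in a dish.

Settle these changes before the handover, then have the student reproduce one small cohort alongside you.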